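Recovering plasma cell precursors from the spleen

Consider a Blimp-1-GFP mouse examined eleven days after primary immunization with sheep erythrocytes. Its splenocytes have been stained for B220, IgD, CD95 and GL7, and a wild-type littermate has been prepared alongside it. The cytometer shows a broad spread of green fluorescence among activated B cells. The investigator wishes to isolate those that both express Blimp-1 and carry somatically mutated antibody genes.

Judge GL7 and reporter brightness together within the B220-positive, IgD-low, CD95-positive population, using the littermate to define reporter background. Where GL7 is present, take both dim and bright reporter-positive cells. Where it is weak or absent, take only the bright ones, since these are mutated while their dim neighbors are largely germline. The customary GL7-high gate favors early differentiation stages, apparently because GL7 fades as Blimp-1 increases. Ignoring GL7 instead admits the germline cells. This pattern rests on limited data, so confirm it by sequencing a few cells from all four fractions.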